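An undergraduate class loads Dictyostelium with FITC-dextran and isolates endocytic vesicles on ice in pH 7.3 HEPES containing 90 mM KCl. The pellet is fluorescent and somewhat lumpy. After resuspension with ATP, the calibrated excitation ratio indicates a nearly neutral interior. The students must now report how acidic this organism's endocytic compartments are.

**1. What would be wrong with reporting that the compartments are nearly neutral?**

It could mistake preparation damage for biology. More than roughly 25 mM monovalent ions can make these vesicles clump and shed their acidity. The likely route is exchange of internal protons for outside cations, unopposed by a chilled pump lacking fuel. Supplying ATP at the end does not guarantee recovery.

**2. How should the class repeat the isolation?**

They should start with new cells and let 210 mM sucrose take the place of KCl at every stage. The remaining ingredients are 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. Tris brings the pH to 7.3 without extra potassium or sodium. They should work quickly and assay with 1 mM ATP and 10 mg/ml bovine serum albumin.

**3. How can they tell whether salt was responsible?**

Reports of this effect are mixed, so they should run both buffers together at equal osmolarity. Fewer clumps and a lower pH in sucrose, with the acidity abolished by 2 µM nigericin, would support that explanation.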